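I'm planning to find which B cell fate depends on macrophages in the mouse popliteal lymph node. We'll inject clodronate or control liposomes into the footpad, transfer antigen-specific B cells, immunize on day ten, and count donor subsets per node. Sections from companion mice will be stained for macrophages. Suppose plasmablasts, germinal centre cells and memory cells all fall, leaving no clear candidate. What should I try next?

Most people would first question the depletion, but your sections will answer that.

I'd look at the assumption that whatever the drug changes, it changes through the process you care about. If a bystander process also sets the count, its share gets the wrong label. In autophagy assays, prolonged treatment with a digestion blocker can alter reporter spots even in cells incapable of autophagy, possibly through other disturbances. Testing cells that cannot respond exposes the problem.

Your equivalents are the bulk host B cells and unimmunized mice. In the spleen, clodronate can sharply reduce B cells overall, making every responding subset seem poorly primed. The cause is unknown and laboratories get differing results, so in nodes it is only a possibility to test. It could bury one selective defect among several apparent ones.

Before changing dose or antigen, count all B cells per node with beads, retaining CD19-low, CD138-positive cells, and report that total separately. If it falls, recalculate each donor subset as a percentage of the same node's B cells. Use those percentages if unimmunized recipients have comparable donor frequencies across treatments, but retain counts if their donor numbers are comparable instead. Then pursue whichever subset remains reduced and also forms a smaller share of donor cells.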